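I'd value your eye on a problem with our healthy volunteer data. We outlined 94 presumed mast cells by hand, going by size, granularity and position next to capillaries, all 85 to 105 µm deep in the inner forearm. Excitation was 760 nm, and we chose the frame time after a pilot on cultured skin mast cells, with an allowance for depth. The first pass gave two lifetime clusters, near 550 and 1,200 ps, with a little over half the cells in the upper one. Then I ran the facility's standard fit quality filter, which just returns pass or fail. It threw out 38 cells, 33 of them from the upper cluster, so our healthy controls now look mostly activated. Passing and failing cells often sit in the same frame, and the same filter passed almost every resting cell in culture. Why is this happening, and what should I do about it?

The filter is removing about two thirds of your upper cluster and only about a tenth of the lower, so the shift toward activation is a selection effect. My best bet is that the upper cells have too few photons. Long-lifetime mast cells are the brighter group in unsensitized culture, but in living dermis at 760 nm they are the dimmer one. A culture pilot with a depth allowance misses that reversal, so they can fail beside brighter neighbors in the same frame.

Ask the facility what the filter tests, then plot photon count against reduced chi-squared for all 94 cells, marking the failures. That should separate these causes:

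1. If failures have low counts, the frame time was too short for the dim group. Pool each outline into one decay and refit, aiming for roughly 10,000 photons for two components. Next time, pilot in skin and accumulate frames at the same safe power until the dimmest cells reach that. Plan on nearly three times the exposure the lower cluster needs, but check that ratio in your own cells at matched depths.
2. If counts are adequate but residuals show structure, the outlines probably include elastin or collagen fluorescence, which is absent in culture and can both lengthen the lifetime and spoil the fit. Shrink the outlines and compare each with a surrounding ring. Cells that then leave the upper cluster may never have belonged there.
3. If counts and residuals both look good, the filter may limit a parameter, such as the slow lifetime or background, that runs higher in tissue. Have that limit reset for skin.

To confirm the first cause, randomly thin your resting culture decays to the upper cluster's counts, add comparable background and rerun the filter. If they now fail, you have reproduced the problem, and you can also see whether their lifetimes remain accurate.

If refitting doesn't rescue the cells, use phasor analysis on the pooled decays, which needs no exponential model. Report results with and without filtering, including exclusions per cluster. Even your first pass may undercount the upper cluster, since faint cells are easier to overlook.

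I'd also report the 550 ps group as short-lifetime cells, since lifetime alone doesn't prove activation in skin. Bright cells dominated by a component well below 200 ps may be melanophages, and outlines touching capillaries can pick up fast signal from blood.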